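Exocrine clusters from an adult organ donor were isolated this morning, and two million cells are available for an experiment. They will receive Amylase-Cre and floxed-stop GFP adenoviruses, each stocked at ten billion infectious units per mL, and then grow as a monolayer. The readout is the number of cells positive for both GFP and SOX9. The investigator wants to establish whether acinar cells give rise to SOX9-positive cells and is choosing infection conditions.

Cre here depends on a promoter that fades rapidly at 37°C. Among acinar cells, approximately:

Labelled fraction = P(both vectors delivered) × P(enough Cre, given delivery).

Longer warm exposure raises the first factor, but late deliveries meet a failing promoter. Cold preserves acinar identity while permitting transduction, so long, cold exposure protects both factors.

Therefore add 20 µL of each stock (100 × cells ÷ titre) in serum-free medium and hold overnight at 4°C. Expression needs warmth, so wash, add serum and score after about five days at 37°C.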